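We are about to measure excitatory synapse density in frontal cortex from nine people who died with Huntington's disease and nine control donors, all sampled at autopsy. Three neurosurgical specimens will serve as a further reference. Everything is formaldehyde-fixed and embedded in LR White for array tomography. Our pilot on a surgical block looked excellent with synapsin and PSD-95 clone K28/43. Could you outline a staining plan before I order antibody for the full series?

Test K28/77, K28/74 and K28/37 on your autopsy blocks before placing that order. K28/43 can look excellent in surgical cortex yet yield only sparse, nonspecific dots in identically prepared postmortem cortex. Both donor groups would appear stripped of synapses. These three sibling clones label both kinds of tissue, and K28/77 is the one to try first.

Titrate them on ribbons of 70 nm sections from several patients and controls, alongside synapsin and an independent PSD-95 antibody. Mask lipofuscin, then check that puncta continue across adjacent sections, abut synapsin and spare nuclei. Using the reference marker to define synapses, compare synapses detected per unit volume and synapses detected divided by total candidate puncta. Choose a clone that does well on both, and use it for every specimen, including the surgical ones. Confirm any disease-related decrease with the runner-up.

Support for these clones in autopsy material is limited and descriptive, which is why your own check matters. They may not reach surgical densities, so base the disease comparison on your autopsy controls.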